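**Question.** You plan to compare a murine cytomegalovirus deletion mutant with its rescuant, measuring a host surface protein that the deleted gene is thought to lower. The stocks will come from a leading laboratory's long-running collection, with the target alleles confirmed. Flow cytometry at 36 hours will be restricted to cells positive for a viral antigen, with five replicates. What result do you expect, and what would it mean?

**Model answer.** Unequal proportions of infected cells are the obvious concern, but only infected cells will be scored.

Less obviously, the design assumes that restoring one function yields an otherwise equivalent reference. A stock retains the accidents of its ancestry, and their effects are easily assigned to the variable under study. The yeast Pichia X-33 passes for wild type because it regained the ability to grow without histidine, yet it does so slowly and carries dozens of other mutations.

Likewise, the rescuant's restored allele says little about its remaining genes. Donated herpesvirus pairs can differ by twelve or more protein-altering changes, and may not be directly related as labelled. If the hypothesis is right and the backgrounds match, I expect more surface protein with the mutant. But a second defect in the mutant could give that result too, and a defect in the rescuant could erase it. Five replicates would reproduce either error.

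I would therefore sequence the entire genomes of the assayed stocks before interpreting the cytometry. A true rescuant should carry essentially all the mutant's near-fixed variants outside the repaired region. Many variants unique to each would weaken the attribution without refuting it, and call for independent mutants or a rebuilt, resequenced pair. Meanwhile, I would report the measured difference, stating that only the target locus was verified and other mutations have not been excluded.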